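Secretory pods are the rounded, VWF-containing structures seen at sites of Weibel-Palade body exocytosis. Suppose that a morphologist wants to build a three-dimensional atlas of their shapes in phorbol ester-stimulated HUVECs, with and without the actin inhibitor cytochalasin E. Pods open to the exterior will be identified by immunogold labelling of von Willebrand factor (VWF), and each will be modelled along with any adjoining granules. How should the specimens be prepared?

Stimulate without antibody, fix, and only then label external VWF with antibody and 10 nm gold for serial sectioning. Labelling during stimulation alters the structures being modelled. In HUVECs given the phorbol ester PMA, anti-VWF antibody plus cytochalasin E raises the share of fused granules touching another from about one in ten to about one in two. The drug alone causes no rise, and antibody alone causes little. An atlas made that way would present clusters that need both agents as the result of actin disruption. Build both sets of models from cells labelled after fixation.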